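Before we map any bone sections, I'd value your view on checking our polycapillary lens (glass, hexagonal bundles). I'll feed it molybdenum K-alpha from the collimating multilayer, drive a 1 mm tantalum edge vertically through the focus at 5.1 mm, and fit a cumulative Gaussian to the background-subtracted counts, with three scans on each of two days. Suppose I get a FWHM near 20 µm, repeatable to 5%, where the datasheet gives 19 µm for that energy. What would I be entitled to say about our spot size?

Your scan samples one direction through a hexagonal structure of unknown rotation, so I first wondered whether another direction would give a different width. However, every capillary aims at the same focus, and the width comes mainly from each beamlet's divergence. A critical angle of roughly 1.8 mrad over 5.1 mm gives a full spread near 18 µm. The hexagonal outline shows away from focus, while the focal core should be nearly round, so rotation is unlikely to matter beyond your 5%.

Your edge and alignment may also differ from the manufacturer's, and repetition wouldn't expose that. If 1 mm is the thickness along the beam, a blunt edge could clip the converging cone. Substantial clipping or defocus would, though, give a broadened or lopsided curve. A width of 20 µm with clean fit residuals leaves little room for either.

You can say that the vertical spot size is about 20 µm FWHM for Mo K-alpha at 5.1 mm with this illumination, repeatable to about 1 µm and consistent with the specified 19 µm. Quote the 5% as repeatability rather than absolute accuracy. That is a sound nominal spot size for mapping with this beam, with the sections held in the same plane.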